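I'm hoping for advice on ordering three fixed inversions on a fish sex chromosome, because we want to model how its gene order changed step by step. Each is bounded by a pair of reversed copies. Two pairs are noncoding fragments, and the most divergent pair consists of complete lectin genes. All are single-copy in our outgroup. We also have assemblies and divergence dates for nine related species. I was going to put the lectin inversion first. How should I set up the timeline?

Reversed flanking copies arise either during the repair that creates an inversion or when an inversion splits an existing tandem pair. Complete lectins suggest the second route, whatever the outgroup has, so that inversion could even be your youngest.

Order the events by which species share them. Assign each to the branch between its carriers' common ancestor and their separation from the nearest noncarriers. Refine a date using copy divergence only where it fits that branch and the duplicated segment looks arbitrarily cut. Otherwise treat it as a loose maximum, which gene conversion can undermine, and leave events on the same branch unordered.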